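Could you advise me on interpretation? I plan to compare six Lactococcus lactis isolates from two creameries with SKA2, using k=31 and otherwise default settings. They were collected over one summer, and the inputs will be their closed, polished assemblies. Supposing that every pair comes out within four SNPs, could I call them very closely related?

Small distances make me ask whether anything had to clear a fixed bar before being counted. Such bars remove weakly supported true cases along with the noise, so things look more alike than they are.

SKA2 has one: by default, it keeps a k-mer from reads only after seeing it five times. At about 20× depth, so many real k-mers fall short that most SNPs can vanish, and people with such reads should choose the cutoff with `ska cov`.

That loss needs read counts to act on, however, and you are supplying finished assemblies. SKA2 applies no count filter to them, so a k-mer present once is kept.

Run the comparison as planned. Distances of four SNPs or fewer would support calling the isolates very closely related.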